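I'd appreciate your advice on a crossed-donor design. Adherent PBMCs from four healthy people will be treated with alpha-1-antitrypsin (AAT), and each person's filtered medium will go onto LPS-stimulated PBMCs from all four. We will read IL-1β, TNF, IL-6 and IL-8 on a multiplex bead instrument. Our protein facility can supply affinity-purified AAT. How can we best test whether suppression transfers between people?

Build the design around native Zemaira. Its filtrate lowers IL-1β release by something like a quarter to a half, including between donors. Affinity-purified AAT yields no detectable suppression at a matched dose, so your whole grid could come out flat. Prolastin, recombinant AAT and oxidized Zemaira share that failing.

1. Transfer Zemaira into PBS, excluding oxidants.
2. Treat producers for 30 minutes at 4 mg/ml in serum-free RPMI, then filter at 3 kDa.
3. Process PBS-treated cells and cell-free AAT identically. The cell-free filtrate should be inactive.
4. Stimulate recipients in each filtrate with 1 µg/ml LPS for six hours.
5. Compare IL-1β with each pairing's PBS control. Expect no detectable change in your other three cytokines.

As for why products differ, the best guess is that manufacturing leaves Zemaira's Cys232 reduced. Its abundant thiols and sensitivity to oxidation fit that idea, but an oxidation-sensitive conformation or accompanying protein remains possible. This leaves the plan unchanged, though it means a thiol assay cannot approve your facility's material. Use Zemaira unless that material succeeds beside it in several donors.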